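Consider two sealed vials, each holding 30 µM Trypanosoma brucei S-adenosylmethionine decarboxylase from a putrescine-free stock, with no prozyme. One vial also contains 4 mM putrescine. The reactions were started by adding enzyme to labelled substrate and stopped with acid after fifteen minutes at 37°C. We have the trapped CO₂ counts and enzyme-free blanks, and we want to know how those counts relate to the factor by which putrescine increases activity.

Counts measure the rate accumulated over the whole assay. Their ratio gives the full stimulation only if the enzyme was fully activated throughout, yet this enzyme appears to respond slowly even to millimolar putrescine.

1. Let v₀ be the basal rate and v∞ the fully stimulated rate. The mechanism is unproven, so take a simple exponential with rate constant k as a working model. After time t in putrescine, v(t) = v∞ − (v∞ − v₀)exp(−kt).

2. Suppose substrate is added at time p and the assay lasts T, with negligible depletion. Integrating from p to p + T and dividing by T gives the mean rate v₀ + f(v∞ − v₀), where f = 1 − exp(−kp)[1 − exp(−kT)]/(kT).

3. Divide by a constant basal rate. If the true stimulation is R = v∞/v₀, the measured ratio is 1 + f(R − 1).

4. Our vials had p = 0. The real half-time is not established, but assume 30 minutes for illustration. Then k = 0.0231 per minute and f is about 0.15, so a 20-fold stimulation would read as about fourfold. Even the final slope would show under a third of the increase.

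5. Increasing p shrinks the shortfall exponentially without consuming substrate. With p = 120 minutes, the same assumptions give f of about 0.95.

The experiment should therefore be repeated with a preincubation. Hold the enzyme with and without 4 mM putrescine, capped, for two hours at 37°C, which reportedly gives maximal stimulation and leaves v₀ unchanged. Add a small volume of warm labelled substrate while maintaining putrescine, seal with the trap in place, and quench within the linear range. Subtract blanks and take the ratio.

To test the model and the wait, run short assays of both arms at p = 0, 30, 60, 120 and 180 minutes. Fit k and check that p is at least 3/k, which gives 95% of the increase. Also confirm that the control stays constant, because step 3 assumes it does and any decay would inflate the ratio.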